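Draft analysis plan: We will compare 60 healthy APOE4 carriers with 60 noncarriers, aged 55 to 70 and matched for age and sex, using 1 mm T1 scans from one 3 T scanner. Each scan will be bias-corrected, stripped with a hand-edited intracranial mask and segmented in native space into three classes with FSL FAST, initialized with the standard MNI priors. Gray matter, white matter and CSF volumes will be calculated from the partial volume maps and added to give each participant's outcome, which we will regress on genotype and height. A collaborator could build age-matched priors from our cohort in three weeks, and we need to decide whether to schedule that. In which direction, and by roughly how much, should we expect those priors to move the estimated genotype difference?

Age-matched priors sound useful because the standard MNI priors come from younger brains, and our participants will tend to have larger ventricles and thinner cortex. If carriers have more atrophy, a mismatch could misclassify tissue unequally between groups. Before estimating that bias, though, we should follow it through to our outcome.

FAST divides each voxel inside the mask into gray matter, white matter and CSF fractions that sum to one. When we add the three volumes, we therefore recover the volume of the mask. Different priors might turn some gray matter into CSF, but whatever one class loses, another gains. Our outcome is intracranial volume, fixed by the hand-edited mask before segmentation begins.

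Could the priors reach that total by another route? They could if they helped define the mask, but ours is made beforehand. Template registration could matter if we measured volumes in standard space, but we measure them in native space. Thresholding the maps or discarding a fourth class could lose volume, but we sum the partial volumes of all three classes. Genotype and height are unchanged too, so the regression receives the same numbers and returns the same coefficient and standard error.

This also tells us what the comparison means. Intracranial volume reflects head size and stays essentially constant as the brain shrinks, because CSF replaces the lost tissue. If we intended to study atrophy, we would need to change the outcome, for example to gray plus white matter adjusted for intracranial volume.

For the plan as written, we should expect a shift of zero, apart from rounding, and we can be essentially certain because it follows from how the outcome is constructed. We should not schedule the three weeks.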